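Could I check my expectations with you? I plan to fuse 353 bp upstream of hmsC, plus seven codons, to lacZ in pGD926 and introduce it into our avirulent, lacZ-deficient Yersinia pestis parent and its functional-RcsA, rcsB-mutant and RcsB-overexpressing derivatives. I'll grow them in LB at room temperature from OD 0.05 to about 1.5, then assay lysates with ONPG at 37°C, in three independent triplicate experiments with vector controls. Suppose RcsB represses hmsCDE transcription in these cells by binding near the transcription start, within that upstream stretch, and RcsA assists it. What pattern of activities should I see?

The fusion makes β-galactosidase from the hmsC promoter and translation start, so ONPG hydrolysis reports expression during your room-temperature growth. Could a plasmid-borne fragment behave differently from the chromosome? It would need to lack the relevant site or have enough copies to soak up the repressor. But your fragment includes the site, and pGD926 is a low-copy vector shared by all the strains, so the comparison should hold.

I'd therefore expect the highest activity in the rcsB mutant, intermediate activity in the parent, whose own rcsA is nonfunctional, and lower activity with either functional RcsA or extra RcsB. Which of those two is lowest depends on expression levels. Vector controls should be near background.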